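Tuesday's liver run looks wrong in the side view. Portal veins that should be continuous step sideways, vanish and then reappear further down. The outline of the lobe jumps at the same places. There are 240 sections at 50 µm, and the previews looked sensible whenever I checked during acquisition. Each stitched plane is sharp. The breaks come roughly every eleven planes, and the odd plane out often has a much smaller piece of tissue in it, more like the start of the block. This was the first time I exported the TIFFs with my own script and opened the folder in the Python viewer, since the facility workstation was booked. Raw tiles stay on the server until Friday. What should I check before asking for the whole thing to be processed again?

Check the file order first, because this is almost certainly alphabetical sorting of numbers without leading zeros. That gives 1, 10, 100 to 109, 11, 110 to 119, 12 and so on. An early section lands in every eleventh position, which explains your small pieces of tissue and interrupted veins.

Print the filenames in the order the viewer loads them. If you see that pattern, sort by the integer section number, or use natsorted from the natsort package, and pass that list to the viewer. For a lasting fix, have your script write padded names, such as section_0001.tif, into a new folder.

If the names are already padded or correctly ordered, your script may have read its inputs alphabetically and then renumbered them. Compare an odd plane with the acquisition preview of the same number. If they differ, fix the input sorting and export again.

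Then confirm that there are 240 planes per channel, assuming one per section, set the z spacing to 50 µm, and follow a large portal vein in the side view. Only ask for restitching if jumps persist in the facility's own stitched planes when correctly ordered. Copy the raw tiles and metadata before Friday anyway, or ask for an extension, so that option stays open.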